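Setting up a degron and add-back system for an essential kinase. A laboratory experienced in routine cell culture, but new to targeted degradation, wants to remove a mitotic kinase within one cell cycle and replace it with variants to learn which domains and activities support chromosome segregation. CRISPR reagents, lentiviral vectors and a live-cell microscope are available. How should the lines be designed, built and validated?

I would tag both endogenous alleles with the AID2 degron and add back untagged or fluorescent variants under doxycycline control. Choose dTAG instead if you want to avoid installing TIR1, though depletion can be slower.

1. Use a near-diploid line such as HCT116 or RPE1, and integrate OsTIR1(F74G) at AAVS1. Check existing drug resistances before choosing markers.
2. Knock in mAID with a fluorescent tag at a terminus known to tolerate fusions. Keep two homozygous clones, confirmed by PCR, sequencing and loss of the native band.
3. Confirm that localization, growth and mitotic timing match the parental line without ligand.
4. Add 1 µM 5-Ph-IAA and blot at 0, 0.5, 1, 2 and 4 hours. Aim for over 95% loss and disappearance of a substrate phosphosite. If depletion is poor, check TIR1 expression, then try the other terminus.
5. Transduce degron-free wild type, at least two different kinase-dead mutants, domain variants and empty vector at an MOI near 0.3. Induce overnight, titrating doxycycline (10 to 500 ng/mL) to endogenous levels.
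6. Degrade during thymidine release, then image labeled H2B every three minutes, scoring mitotic duration, alignment and lagging chromosomes in at least 50 cells per condition across three experiments.

Establish that wild type rescues and empty vector fails before building the full panel. Also image each variant without degradation to reveal dominant-negative effects.

Failed rescue by one dead mutant doesn't prove that catalysis is required, since a folded mutant can also lose ATP binding and noncatalytic functions. This varies between kinases, so check localization and, if you can purify the proteins, ATP affinity. Give most weight to the mutant closest to wild type.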